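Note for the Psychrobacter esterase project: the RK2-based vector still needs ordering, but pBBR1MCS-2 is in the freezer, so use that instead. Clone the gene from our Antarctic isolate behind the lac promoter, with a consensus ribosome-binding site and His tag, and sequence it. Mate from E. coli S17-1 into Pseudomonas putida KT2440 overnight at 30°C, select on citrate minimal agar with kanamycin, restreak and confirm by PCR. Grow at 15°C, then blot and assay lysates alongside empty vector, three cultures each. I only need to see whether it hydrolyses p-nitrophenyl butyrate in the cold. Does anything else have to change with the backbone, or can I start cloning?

The backbone has to enter KT2440, replicate there and supply enough enzyme to see. pBBR1MCS-2 is mobilised by the transfer functions in S17-1, replicates in Pseudomonas and confers kanamycin resistance. Its copy number is moderate, perhaps a few tens per cell, so gene dosage should be no worse than with a typical RK2 vector.

Could donors swamp the selection? They carry the same resistance and may be plentiful, but E. coli cannot use citrate aerobically, and S17-1 also needs proline. Even one transfer per ten thousand recipients would give ten thousand transconjugants from a hundred million cells. Restreaking and PCR already deal with carryover.

Is expression limiting? Neither this vector nor KT2440 supplies LacI, so the promoter should run without IPTG. Suppose the esterase reaches only 0.1% of soluble protein and has a specific activity of 50 units per milligram. Twenty micrograms of lysate would release about a nanomole of p-nitrophenol per minute. In 200 microlitres at mildly alkaline pH, that gives a few hundredths of an absorbance unit per minute, which is easily read.

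Would it stand above background? Host esterases and spontaneous hydrolysis both contribute, and a weak enzyme could be hidden by them. That risk exists with either backbone, however, and three empty-vector cultures measure precisely that combined rate. The blot will help distinguish absent protein from protein with little activity.

What about mating at 30°C with a potentially heat-labile enzyme? Only the DNA needs to survive that step. Subsequent growth at 15°C, which KT2440 manages well, replaces the earlier protein: a hundredfold increase in biomass leaves about 99% of it made in the cold. The added ribosome-binding site and His tag travel with the insert, so neither depends on the vector originally intended.

Nothing else has to change with the backbone. Start cloning into pBBR1MCS-2.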